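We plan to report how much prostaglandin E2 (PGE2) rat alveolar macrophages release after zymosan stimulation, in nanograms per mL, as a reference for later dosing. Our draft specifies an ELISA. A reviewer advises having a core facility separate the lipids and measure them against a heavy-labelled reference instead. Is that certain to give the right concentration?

It is not certain. Isotope-dilution LC-MS/MS does measure PGE2 separately from related lipids, but its accuracy here hasn't been tested against ELISA's. ELISA alone can read notably higher, as is known for one kit with Pam3CSK4-stimulated mouse marrow macrophages. Findings vary by lab, so we will run four rat supernatants both ways, alongside stimulated, indomethacin-treated supernatant with and without a verified PGE2 spike. A method that misreads the spike will be recalibrated and retested. We will report spike-checked LC-MS/MS concentrations unless ELISA both recovers the spike and agrees on the samples.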